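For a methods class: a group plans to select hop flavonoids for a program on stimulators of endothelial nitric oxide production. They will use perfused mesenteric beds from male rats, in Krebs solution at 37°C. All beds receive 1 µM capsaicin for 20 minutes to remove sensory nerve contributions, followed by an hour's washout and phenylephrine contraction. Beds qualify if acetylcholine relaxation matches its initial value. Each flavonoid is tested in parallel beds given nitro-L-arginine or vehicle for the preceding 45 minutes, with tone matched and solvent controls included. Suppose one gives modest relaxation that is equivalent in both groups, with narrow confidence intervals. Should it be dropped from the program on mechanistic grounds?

I have a relaxation that is unchanged by nitro-L-arginine, and narrow intervals mean I cannot blame low power. Matched tone removes the problem of stronger contraction after synthase inhibition, and solvent controls cover the vehicle. Forty-five minutes should be ample for inhibition at a conventional concentration. Other dilator pathways might compensate, but the simplest reading is that the relaxation seen in these beds does not need nitric oxide synthesis.

Dropping the compound requires more, though: the beds must have been able to show a nitric oxide response if it could evoke one. Every bed received capsaicin. That silences sensory nerves by activating and desensitizing TRPV1, but it would act on the channel wherever it occurs. As I recall, TRPV1 has also been implicated in endothelial calcium entry and nitric oxide release in mesenteric vessels, although its endothelial expression is disputed. An hour's washout need not reverse desensitization, and the protocol itself relies on the effect lasting. Since various plant phenolics act on TRP channels, this is a plausible route for a hop flavonoid, though I am guessing about this particular one.

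Does the acetylcholine check rule that out? Acetylcholine acts through muscarinic receptors and does not need TRPV1, and much of its effect in this bed comes from endothelium-dependent hyperpolarization. It could be fully preserved while a TRPV1 route to nitric oxide was lost. The flavonoid would then show only a modest residual relaxation, perhaps directly on smooth muscle, identical in both groups. With no capsaicin-free beds, I cannot distinguish that from a compound that never stimulates nitric oxide.

I would not drop it yet, because the pretreatment creates a real risk of a false negative for the very mechanism being sought. I would repeat the inhibitor comparison without capsaicin, using a CGRP receptor antagonist to block the main sensory dilator pathway. If relaxation is still insensitive to nitro-L-arginine, dropping it is reasonable.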